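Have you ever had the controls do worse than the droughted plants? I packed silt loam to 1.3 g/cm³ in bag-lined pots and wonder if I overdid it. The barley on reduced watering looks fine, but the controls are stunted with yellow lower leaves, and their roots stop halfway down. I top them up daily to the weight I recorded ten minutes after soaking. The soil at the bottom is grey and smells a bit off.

Your controls are almost certainly waterlogged, which is a common way for them to end up behind droughted plants. Ten minutes after soaking, silt loam is still close to saturation, especially in a bag, and you have been restoring that every day. Grey, smelly soil means the bottom has run out of oxygen. That stops the roots and causes nitrogen loss and poor uptake, hence the yellow lower leaves.

A density of 1.3 g/cm³ is reasonable, and your droughted plants are coping with it, so keep the packing and change the watering:

- Reset the target. Use the water content at about −10 to −30 kPa, from a tensiometer or retention curve. In silt loam that is often around 0.22 to 0.27 g of water per gram of oven-dry soil. Even a pot drained for two days can stay too wet, because short columns hold water at the base.
- Check the air space. Your total porosity is about 51%, so keep water below roughly 36% by volume, or 0.28 g/g, to leave 15% air.
- Give excess water a way out. Pierce the liners and raise the pots on mesh. If you need closed bags to measure water use, add water slowly and split large top-ups into two.

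To confirm it, tip out one pot from each treatment and dry a weighed sample from the bottom at 105 °C for 24 hours. Multiply the grams of water per gram of dry soil by 1.3 and subtract that from 0.51. A result below about 0.10 means too little air. While the soil is out, feel for a dense layer where the roots stop, and if you find one, pack in weighed layers next time, roughening each surface.

I would restart with fresh soil, since these controls may green up after draining but won't be a fair baseline. If reduced watering was set as a fraction of the same soaked weight, recalculate that too, as those plants may hardly have been droughted.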